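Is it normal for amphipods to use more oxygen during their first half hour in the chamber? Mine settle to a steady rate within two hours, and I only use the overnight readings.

Yes, that's normal. Handling and unfamiliar surroundings make amphipods more active and raise their oxygen use for a while. Yours settle within two hours and you only use the overnight readings, so there's nothing to fix. Just exclude the same settling period for every animal and state it in your methods.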